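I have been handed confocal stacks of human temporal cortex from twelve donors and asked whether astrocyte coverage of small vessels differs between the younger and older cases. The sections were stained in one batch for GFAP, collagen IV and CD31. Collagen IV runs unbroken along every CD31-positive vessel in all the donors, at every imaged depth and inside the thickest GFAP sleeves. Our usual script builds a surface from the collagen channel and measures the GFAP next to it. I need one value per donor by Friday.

Data like these arise when one antibody marks the vascular basement membrane and another marks filaments inside astrocyte processes. The script turns the first signal into a surface and asks how much of it lies near the second. Any vessel that fails to stain drops out of the calculation, so I need the outline to be complete.

That would worry me in perfusion-fixed adult rat brain. There, the segments most heavily wrapped in GFAP often show little collagen IV, even after pepsin treatment. A collagen mask then loses the best-covered vessels and reads low, and I would need a separate, validated vessel label to build the surface.

In these stacks, though, collagen follows the endothelium all the way through the densest GFAP, in both age groups. Those segments will be in my mask, so I can run the usual script.

1. I will code the files to hide donor age, and sample the same cortical layers, imaging depths and vessel calibers throughout.
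2. I will segment collagen IV with one consistent rule and build the outer vessel surface from that channel alone, checking the overlays for ordinary segmentation errors.
3. I will threshold GFAP separately, again using one rule for all cases.
4. I will measure the offset between the collagen surface and clearly apposed processes, choose a contact distance from it, and hold that distance fixed.
5. For each donor, I will calculate 100 × vessel surface area within that distance of GFAP / total vessel surface area.
6. I will compare the age groups with donors as the replicates.

I will report the result as GFAP-positive coverage, since GFAP does not fill every part of an endfoot. No new staining or correction is needed, and I can start the batch today.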